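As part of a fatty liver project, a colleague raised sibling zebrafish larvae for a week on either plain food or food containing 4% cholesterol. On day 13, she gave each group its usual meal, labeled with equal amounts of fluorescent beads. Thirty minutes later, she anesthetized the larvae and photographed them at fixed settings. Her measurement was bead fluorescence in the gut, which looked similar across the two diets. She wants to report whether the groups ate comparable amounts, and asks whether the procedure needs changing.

Her timing suits her question. Imaging soon after a meal causes trouble when cholesterol-fed larvae are being scored for dark livers under transmitted light. That opacity takes about two days without food to become consistent, so an early count overlooks some affected animals.

Here, however, the measured quantity is fluorescence from swallowed beads. It is present as soon as the food is eaten, and does not depend on any change in the liver. Withholding food for two days after the labeled meal would let the beads pass out and erase the signal she needs.

She should go ahead with the ordinary analysis. She can outline the gut in the same way in every image, subtract background fluorescence, check that no pixels are saturated, and compare total signal between diets across replicate tanks. She should give the difference with its confidence interval, so that readers can see how large a gap in intake remains plausible. Her conclusion will apply to this meal, and there is no reason to repeat the work on another schedule.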